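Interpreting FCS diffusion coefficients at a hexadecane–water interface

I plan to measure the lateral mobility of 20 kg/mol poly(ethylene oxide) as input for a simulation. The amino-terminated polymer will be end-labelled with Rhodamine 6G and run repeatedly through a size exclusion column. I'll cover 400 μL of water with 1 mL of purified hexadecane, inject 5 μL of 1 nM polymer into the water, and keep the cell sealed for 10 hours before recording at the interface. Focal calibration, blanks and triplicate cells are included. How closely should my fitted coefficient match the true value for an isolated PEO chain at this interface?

Your fitted coefficient should be close to the isolated-chain value. You are adding 5 fmol, or about 3 × 10⁹ chains. Even if all reached an interface of roughly 1 cm², they would sit around 200 nm apart, far more than the roughly 10–20 nm size of a flattened chain. The bulk concentration is at most about 12 pM, so dissolved polymer will contribute little signal.

Rhodamine 6G has some affinity for interfaces, so could you be watching a dye anchor with a chain dangling into the water? That would require PEO itself to adsorb weakly. However, unlabelled PEO is surface-active at alkane–water interfaces and substantially lowers their tension. Your chain has about 450 repeat units, and even a few tenths of kT per contacting unit adds up to many tens of kT, against a rough 10 kT or less for one dye. The chain therefore governs both adsorption and conformation. The label is only about 2% of the mass and adds little drag, while repeated size exclusion removes the free dye that could contribute a fast component.

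The straightforward interpretation holds. Fit a two-dimensional diffusion model, calculate D = w²/(4τ) from the calibrated beam waist w and diffusion time τ, and expect agreement within roughly 10–20%, limited mainly by calibration and focusing on the interface. Use the mean of the three cells in your simulation, with an uncertainty that includes the calibration error.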